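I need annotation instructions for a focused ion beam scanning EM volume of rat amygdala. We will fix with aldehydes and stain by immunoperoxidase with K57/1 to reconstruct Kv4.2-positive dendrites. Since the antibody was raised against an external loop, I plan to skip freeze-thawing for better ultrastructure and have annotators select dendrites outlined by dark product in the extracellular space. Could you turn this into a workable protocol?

Have your annotators expect product inside dendrites. Despite its external immunogen, K57/1 stains the cytoplasmic compartment in aldehyde-fixed rodent amygdala. Requiring an extracellular outline would reject the very cells you want, and omitting permeabilization could restrict antibody access.

Before booking the microscope, run a small pilot, as support for this behavior is narrow and its mechanism is unknown.

1. Fix with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, cryoprotect in sucrose, and freeze-thaw.
2. Stain neighboring sections with K57/1 and an antibody to the intracellular C-terminus. Examine both cytoplasm and extracellular space.
3. Process wild-type and Kv4.2 knockout mouse sections identically. Trust internal staining that agrees between antibodies and is lost in the knockout.
4. Confirm the side with silver-enhanced gold on cleanly cross-sectioned membranes. Peroxidase product identifies a compartment but diffuses within it.

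Build the annotation examples from the validated pattern, and prepare the volume the same way. Annotators should record filled dendrites as Kv4.2-positive without treating the filling as evidence of channel internalization.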